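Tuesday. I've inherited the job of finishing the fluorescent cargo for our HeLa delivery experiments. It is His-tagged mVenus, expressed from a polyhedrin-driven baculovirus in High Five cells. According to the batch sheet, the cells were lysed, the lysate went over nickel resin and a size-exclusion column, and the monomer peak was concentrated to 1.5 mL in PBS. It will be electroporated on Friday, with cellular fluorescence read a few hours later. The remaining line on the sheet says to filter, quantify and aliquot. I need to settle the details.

Insect cells, soluble cargo and a filter after concentration make me pause. That combination is harmful when budded virions are the vehicle, with the protein lying loose inside their envelope. Filtration can then spoil protein delivery and leave gene transfer nearly intact, probably by tearing the envelope. With that material I would skip the filter, and I wouldn't trust the brightness of the tube, since escaped cargo still glows.

But what is in my tube? It is the monomer peak from a sizing column. The virus was only the means of expression, and electroporation will do the delivering. There is no envelope for this protein to escape from. I'll follow the sheet.

1. I'll spin the sample at about 15,000 × g for 10 minutes at 4 °C to remove any aggregates formed during concentration.
2. I'll save a few microlitres of supernatant so that I can check recovery.
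3. In the hood, I'll push the rest through a small, sterile, low-binding 0.22 µm filter. A small unit matters because liquid left in the housing is my likeliest loss.
4. I'll measure absorbance at 280 nm against PBS for both samples. Molar concentration is absorbance divided by the product of path length and the construct's extinction coefficient. Concentration times volume, after versus before, gives the recovery.
5. I'll make single-use aliquots, keep Friday's cold and dark, and snap-freeze the others for storage at −80 °C.
6. On Friday I'll dose by the concentration of the filtrate and wash the cells before reading them. Cells pulsed with buffer will give the background, and cells given protein without a pulse will show surface sticking and spontaneous uptake.

Free protein is the intended product here, so measuring how much comes through is a fair test of the filtration step.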